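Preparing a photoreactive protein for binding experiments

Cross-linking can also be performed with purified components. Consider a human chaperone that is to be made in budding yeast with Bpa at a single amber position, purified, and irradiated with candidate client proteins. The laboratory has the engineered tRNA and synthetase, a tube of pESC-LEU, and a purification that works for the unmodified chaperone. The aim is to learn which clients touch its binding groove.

A purified preparation is useful only to the extent that it contains Bpa, and cloning straight into pESC-LEU puts that at risk. Its marker fragment includes a leucine tRNA gene reported to lower Bpa incorporation sharply. The mechanism is unknown. Extra leucine tRNA might hinder the engineered tRNA, or it might misread the amber codon, giving full-length chaperone that purifies normally but cannot cross-link.

The vector should therefore be repaired first. Locate the tRNA gene in the sequence, starting 463 nucleotides ahead of the LEU2 start codon. Other LEU2 vectors deserve the same inspection, whatever their maps show. Make sure that the HpaI and SfoI sites in the gene are unique, cut at both, and circularize the purified, blunt-ended backbone. Once the junction sequence and growth on leucine-free medium are confirmed, insert the chaperone gene and introduce the amber codon.

Before scaling up, check that full-length protein depends on added Bpa and that a known client cross-links upon irradiation. Support for the repair is qualitative and comes from one multicopy vector, but small parallel preparations from the original and repaired plasmids will show how much it matters.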